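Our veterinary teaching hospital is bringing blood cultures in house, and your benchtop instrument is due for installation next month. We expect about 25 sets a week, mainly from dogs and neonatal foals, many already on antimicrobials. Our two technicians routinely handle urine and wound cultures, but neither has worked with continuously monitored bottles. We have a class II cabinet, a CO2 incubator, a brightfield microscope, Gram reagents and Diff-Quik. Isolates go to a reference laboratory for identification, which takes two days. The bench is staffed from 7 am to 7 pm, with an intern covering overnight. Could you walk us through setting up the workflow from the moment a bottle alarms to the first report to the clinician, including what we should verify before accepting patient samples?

Aim to telephone a Gram result within an hour of each daytime alarm, with plates already incubating.

1. Check the patient details, disinfect the septum and sample with a safety venting device in the cabinet. Dogs can carry Brucella canis, so keep plate work there too.

2. Make two smears and inoculate blood, chocolate and MacConkey agar. Incubate at 35 to 37°C, with blood and chocolate in CO2. Anaerobic bottles also need an anaerobic plate, for which gas pouches suffice.

3. Air dry, fix in methanol and Gram stain.

4. If you see nothing, stain the spare with Diff-Quik, which often reveals faint Gram-negative organisms but cannot give a Gram reaction. If both are negative, check the growth curve, keep the plates and reload promptly according to the manual. High leukocyte counts and overfilling can cause false alarms.

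5. Phone the morphology and number of positive bottles, record the read-back and issue a preliminary report. Report negative smears as "flagged, no organisms seen, culture pending".

6. Read plates daily and send isolates for identification and susceptibility as soon as they grow. Warn the reference laboratory about tiny, slow-growing Gram-negative coccobacilli, and stop manipulating them.

Overnight, bottles can stay in the instrument until 7 am, but I would train the intern to plate and stain for critically ill foals. New bottles should be loaded promptly and never refrigerated. Use resin or other neutralising bottles, draw before the next antimicrobial dose, and stock paediatric bottles for small dogs.

Before going live, seed bottles containing healthy canine or equine blood with roughly 10 to 100 CFU. About 20 bottles across your bottle types is a reasonable start, covering E. coli, Staphylococcus pseudintermedius, Streptococcus zooepidemicus, Actinobacillus and an anaerobe if relevant. Confirm the inocula by plate count, and check that blood-only controls stay negative for five days. Use the positives for blinded smear assessment of everyone involved, then rehearse one overnight alarm through to the phone call.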